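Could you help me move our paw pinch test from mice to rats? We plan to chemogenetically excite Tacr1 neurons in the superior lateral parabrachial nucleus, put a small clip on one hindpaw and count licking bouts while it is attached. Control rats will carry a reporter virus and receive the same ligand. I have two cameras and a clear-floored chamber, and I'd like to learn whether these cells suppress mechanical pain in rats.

Time paw shaking as well as licking, and keep scoring after you take the clip off. In mice, exciting these neurons reduces licking bouts during the pinch, but roughly doubles shaking and leaves the animals licking for minutes afterward. Silencing them also reduces licking, with shaking nearly gone. A bout count therefore drops under opposite manipulations and can pass off a stronger response as pain relief. That is known in mice, so treat it as something to check for in your rats.

1. Give both groups the same experience with the clip. If rats will receive both ligand and vehicle, counterbalance the order.
2. After dosing, film a baseline to see whether excitation provokes licking or shaking by itself.
3. Apply a clip approved for your rats. Mouse timing is 60 seconds and never beyond 70, so pilot within that limit.
4. Remove it and film for a fixed period longer than controls need to recover. Try five minutes first.
5. Have a blinded observer record shaking seconds, licking seconds, licking bouts, escape attempts and freezing, separately for baseline, pinch and recovery.
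6. Compare groups within each period. If bouts decline while licking seconds hold steady, report both.

Should licking fall during the pinch while shaking or later licking climbs, withhold any claim of analgesia. The pattern won't tell you whether the rats hurt more or are just working harder to shed the clip, a question that is unsettled in mice too. Follow up with an open field for arousal and a second stimulus. In mice, 10% mustard oil reveals the increase, whereas licking to 2% formalin does not change, so adapt mustard oil first.

Conclude that pain is reduced only if licking and shaking fall together, movement is intact, and escape, freezing and later licking do not rise.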